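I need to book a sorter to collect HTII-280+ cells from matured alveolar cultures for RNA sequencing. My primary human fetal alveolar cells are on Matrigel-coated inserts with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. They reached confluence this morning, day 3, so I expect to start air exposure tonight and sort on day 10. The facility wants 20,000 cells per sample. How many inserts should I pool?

Move the booking to days 21–28 first, because your yield depends on when you lift. The cells you want mostly arise after confluence, and going to air tonight would leave you fewer to sort.

Keep both compartments filled through day 14, refreshing your current medium every two to three days. Then feed only basally for one to two weeks, which holds the population while maturing it. If you must sort sooner, lift on day 7 and sort on day 14.

Calculate inserts per sample as 20,000 / (cells per insert × type II fraction × fraction recovered), rounding up. Use about 0.1 as a provisional type II fraction, and measure total cells and recovery with a practice sort.

That fraction and schedule are only lightly established. Stain submerged spares on days 3, 7, 14, and 21, scoring HTII-280+ cells both per total nuclei and per area, to locate your lot's plateau. Include early-lifted and unlifted samples of the same age if you want to attribute expression changes to air.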